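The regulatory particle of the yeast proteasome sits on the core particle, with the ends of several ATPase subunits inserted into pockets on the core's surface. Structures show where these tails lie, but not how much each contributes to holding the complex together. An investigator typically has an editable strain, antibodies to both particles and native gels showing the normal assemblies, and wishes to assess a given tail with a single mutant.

The most consequential decision is how much to delete. For Rpt2, Rpt3 or Rpt5, remove the complete three-residue HbYX motif. Each such mutant is viable and retains adequate 26S. A one-residue truncation is tempting because it displaces the terminal carboxylate, but it does not reliably abolish the tail's contribution. It exposes a defect in Rpt3 and Rpt5, whereas Rpt2 requires the full deletion and even then responds less strongly.

Because weakened particles can remain assembled, the mutant must also be challenged with the chaperone Nas6, which spares wild type. Treat extracts containing 1 mM ATP and 5 mM magnesium chloride with 0, 0.1 and 1 µM Nas6, running wild type alongside. Avoid ATPγS, which masks the response. On native immunoblots, score the loss of doubly capped proteasomes and the gain of free regulatory particle against each untreated extract. Peptidase overlays alone are unsuitable because tail mutations can also impair gate opening.

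Sensitivity indicates a weakened interface, but resistance does not prove normal docking. The three-residue rule is not established for other tails or species.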